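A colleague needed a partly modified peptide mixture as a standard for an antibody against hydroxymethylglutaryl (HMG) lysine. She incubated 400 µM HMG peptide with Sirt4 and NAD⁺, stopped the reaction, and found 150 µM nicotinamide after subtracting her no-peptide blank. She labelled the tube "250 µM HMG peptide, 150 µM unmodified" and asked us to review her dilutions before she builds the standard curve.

The label needs fixing before the dilutions do. HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ while the peptide stays modified, so only about 40% of the nicotinamide represents deacylation. Her blank could not capture this, because it lacked the peptide that triggers it.

A provisional estimate is 0.4 × 150 = 60 µM unmodified peptide, leaving 400 − 60 = 340 µM HMG peptide. The mixture is probably about 85% modified, where her label implies about 63%, and every point on the curve would inherit that error.

The factor of 0.4 rests on little evidence and may shift with sequence or conditions, so a standard deserves a direct measurement. She should mix an aliquot with an equal volume of 0.5% trifluoroacetic acid and quantify both peptide forms against standards by reverse-phase HPLC or LC-MS. They should add up to the starting 400 µM. She can then relabel the tube and recalculate her dilutions. Dividing the measured product by 150 µM also gives her the coupling fraction for future batches made the same way.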